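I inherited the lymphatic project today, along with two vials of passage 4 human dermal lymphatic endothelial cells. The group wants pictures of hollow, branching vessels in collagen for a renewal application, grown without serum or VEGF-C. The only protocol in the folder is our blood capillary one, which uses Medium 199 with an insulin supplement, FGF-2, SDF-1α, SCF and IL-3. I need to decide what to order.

Above all, I need four drugs ready for the very first feed: forskolin, SB239063 and tubacin at 10 µM each, and IBMX at 100 µM. If I simply follow the folder, I will probably get cords with few lumens. Waiting longer is unlikely to help, because those cords seem to break up instead of maturing.

The drugs raise cyclic AMP and inhibit p38 and HDAC6. The idea is to restrain contractility and regression signaling, though I should not present either cause as proven.

I will suspend 2 million cells/mL in 2.5 mg/mL collagen I, allow 30 minutes for setting, and feed straight away with all five factors and all four drugs. I will refresh the whole mixture after two days and fix after three, by which time I expect open, branched tubes. Neither VEGF-C nor phorbol ester goes on my order.

I am relying mostly on one laboratory's pictures and movies, so I will leave some gels drug-free and look for real cavities in CD31 confocal sections.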